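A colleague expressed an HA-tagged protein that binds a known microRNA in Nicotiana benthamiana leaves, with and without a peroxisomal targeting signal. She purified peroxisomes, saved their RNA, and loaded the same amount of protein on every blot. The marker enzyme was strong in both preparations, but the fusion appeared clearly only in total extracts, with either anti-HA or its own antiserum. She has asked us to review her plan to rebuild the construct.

Reading import from equally loaded blots is customary, but it could discard a working construct. HA fusions can deliver cargo efficiently while barely registering in peroxisomes with either antibody. Before recloning, she should assay the saved RNA. If the microRNA reproducibly accumulates in peroxisomes only with targeting, while both total extracts contain it and marker recovery is comparable, she should keep the construct. She should also use a loading series to blot more peroxisomal protein for the fusion than for the marker. This behavior is known only from Arabidopsis, so her own cargo test must decide.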